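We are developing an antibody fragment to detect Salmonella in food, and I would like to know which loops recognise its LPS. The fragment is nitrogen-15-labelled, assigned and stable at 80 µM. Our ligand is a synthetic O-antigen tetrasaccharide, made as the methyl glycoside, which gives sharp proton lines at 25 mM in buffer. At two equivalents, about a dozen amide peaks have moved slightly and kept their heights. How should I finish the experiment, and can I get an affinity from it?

Most people would keep adding molar equivalents and fit a binding curve, and that is the right choice here.

That approach becomes unreliable when the ligand carries lipid A. Rough LPS can disperse so poorly that the protein encounters little of it, which is the reason to start such work with smooth LPS, dosed by mass. Your sugar has no acyl chains, and its sharp lines agree with its being freely dissolved. You have no reason to change ligands.

1. Match the buffer and pH of the sugar stock to those of the protein, since a pH difference also moves peaks.
2. Keep your ligand-free spectrum as the reference. Using the same temperature and settings, collect points at about 0.5, 1, 2, 4, 8, 16 and 32 equivalents, with a fresh sample for the early ones. Correct both concentrations for dilution.
3. Follow each peak's position and height. Steady movement along a straight line is consistent with a single binding event in fast exchange. List any peaks that vanish separately.
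4. Combine the amide changes as Δδ = √(ΔδH² + (0.14ΔδN)²), and select residues exceeding twice the standard deviation of the shifts.
5. Mark those residues on a model of the fragment. They should form a patch across neighbouring loops. Treat isolated, distant changes as possibly indirect.
6. Fit the moving peaks to Δδ = Δδmax × [L]/(Kd + [L]) with a shared Kd. Here [L] is total sugar minus bound sugar, and bound sugar equals the protein concentration multiplied by Δδ/Δδmax.
7. Check that the curves approach a plateau. If they do not, add more sugar or report only a lower limit for Kd.

The patch will tell you which loops are involved, although it will not establish exactly how the sugar sits between them.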